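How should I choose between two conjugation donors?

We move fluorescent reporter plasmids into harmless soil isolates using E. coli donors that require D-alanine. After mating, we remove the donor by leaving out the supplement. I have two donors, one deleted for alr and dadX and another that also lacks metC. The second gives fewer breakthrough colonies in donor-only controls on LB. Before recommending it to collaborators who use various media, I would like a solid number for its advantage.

Most people would run more LB replicates and take the ratio. That narrows the error bars but leaves a possible bias untouched. Escapees that make barely enough D-alanine probably have weak walls and burst on LB. Gentler conditions can reveal around tenfold more, and the metC advantage may vanish.

Add an osmoprotective comparison. Autoclave one bottle of 75 g/L brain-heart infusion plus 20 g/L agar and another of 200 g/L sucrose plus 10 mM magnesium sulfate, then mix them 1:1. Split washed, independent cultures of each donor between this and LB. Use unsupplemented plates for breakthrough and 200 µg/mL D-alanine for viable counts.

Keep everything at 37°C until no new colonies appear, and restreak candidates on the selective agar they came from. Divide confirmed colonies by viable cells plated, or use three divided by cells plated as the 95% upper bound for blank plates.

Send your collaborators both donor ratios with confidence intervals, and have them plan around each donor's higher frequency. Don't simply multiply by ten, as that figure comes from only a few strains.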